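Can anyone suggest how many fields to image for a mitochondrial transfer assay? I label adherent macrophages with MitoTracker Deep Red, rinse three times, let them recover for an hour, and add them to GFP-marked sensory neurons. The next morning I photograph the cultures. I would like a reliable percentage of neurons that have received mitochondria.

That one-hour recovery matters more than your field count. Rinsed macrophages go on releasing dye, which stains the neurons' own mitochondria and passes for transfer. More images cannot remove that bias.

Stain the day before instead. Rinse with PBS, wash five times with medium, and leave the macrophages attached in dye-free medium at least overnight, ideally for 24 hours. Discard that medium, harvest, and wash the pellet twice before mixing. Few cell types have been checked, so verify that neurons stay unlabeled beneath donors held in a 0.4 µm insert.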